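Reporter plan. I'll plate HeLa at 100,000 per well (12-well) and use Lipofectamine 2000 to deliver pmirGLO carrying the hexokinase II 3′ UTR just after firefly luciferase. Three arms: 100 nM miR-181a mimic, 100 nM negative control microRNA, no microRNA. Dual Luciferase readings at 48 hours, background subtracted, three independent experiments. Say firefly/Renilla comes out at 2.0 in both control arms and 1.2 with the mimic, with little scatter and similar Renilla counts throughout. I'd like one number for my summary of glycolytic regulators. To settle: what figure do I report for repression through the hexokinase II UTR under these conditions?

Your two control arms agree, so transfecting a small RNA at 100 nM is not in itself moving the ratio. The steady Renilla counts also argue against toxicity, unequal plasmid delivery or an effect on the normaliser. The change therefore lies in firefly output and depends on the miR-181a sequence.

The remaining question is whether the mimic could act on the firefly coding region or the vector-derived parts of its transcript, since all three arms use the same construct. To change your reading, that would have to explain a substantial share of the fall from 2.0 to 1.2. As a rough estimate, a given seven-base seed match turns up by chance about once in 16 kilobases, and there are only about two kilobases of such sequence. Most of that is coding, where passing ribosomes usually make sites weak. A vector effect of this size is therefore possible but unlikely, and the inserted UTR is much the likelier site of action. A seed-site mutant, with empty pmirGLO alongside, would be the test if you later want to claim direct binding at a particular site.

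Report 40% repression, calculated as 1 − 1.2/2.0, relative to the negative control microRNA. For your summary, you could write that 100 nM miR-181a mimic reduced normalised hexokinase II 3′ UTR reporter activity by 40% in HeLa cells at 48 hours.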